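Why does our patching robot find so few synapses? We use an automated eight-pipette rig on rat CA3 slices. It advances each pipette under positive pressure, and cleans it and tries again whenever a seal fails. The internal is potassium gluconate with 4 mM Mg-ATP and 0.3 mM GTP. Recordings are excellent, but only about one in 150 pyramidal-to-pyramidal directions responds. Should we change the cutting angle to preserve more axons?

Test your internal solution before changing the cut. A robot expels solution on approach just as a person does, and eight pipettes with retries offer many opportunities. Spilled ATP and GTP may suppress excitatory synapses before recording starts, so excellent traces cannot clear them. In rat CA3, expect that a rate of 1% or less could be concealing 4–5%.

Alternate slices between your present internal and one lacking both nucleotides. Fill all eight pipettes with the same solution, and match age, temperature, subregion and spacing. Program low pressure, cap the retries, and track rundown in the nucleotide-free recordings.

Collect roughly 500 directions per solution. Divide connections by directions for each, then take the ratio, bootstrapping by animal for intervals. A clear rise without nucleotides means your usual recordings were hiding connections.

Also fill and trace the cells. If silent pairs often have axon-to-dendrite contacts, severed axons are a poor explanation, although contacts are not necessarily synapses.

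The spill mechanism is unproven and the effect's size is uncertain, so measure it on your own rig.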